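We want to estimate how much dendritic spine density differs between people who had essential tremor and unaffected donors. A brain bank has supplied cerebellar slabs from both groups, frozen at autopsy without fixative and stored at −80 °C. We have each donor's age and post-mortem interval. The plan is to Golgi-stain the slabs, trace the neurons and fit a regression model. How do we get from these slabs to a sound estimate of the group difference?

Start with how a spine becomes a count. It must remain intact until the stain reaches it, and it must then fill. Roughly,

observed density = true density × fraction surviving × fraction filled.

Unfixed brain begins digesting itself on thawing, probably before the stain has penetrated. If decay proceeds at rate k and the stain arrives after time t, a simple model puts survival at exp(−kt). Warming shortens t but raises k. In thawed human brain the decay appears to win, so the usual room-temperature incubation may reveal only about a quarter as many neurons as staining near 0 °C, and 37 °C leaves hardly any spines.

Survival may also differ between donors, and regression cannot restore lost spines. You therefore need to protect survival with cold, then make up for slow filling with time.

1. Chill a Golgi-Cox solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate.
2. Thaw each slab just enough to trim it to 3 mm, and immerse it promptly.
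3. Keep the sealed jars in a dark ice-water bath for 30 days, replenishing the ice.
4. Replace the solution with chilled stock on days 1, 8, 15, 22 and 28.
5. Transfer to 30% sucrose for three days, then cryosection at 100 µm.
6. Check somata per field, spines per 100 µm and Sholl intersections in a spare piece. Judge completion by spines and branching, because soma counts level off earlier.
7. Excluding stained vessels, calculate 100 × spines ÷ dendritic length in µm at matched regions and depths. Fit the group model to donor means.

Cold can leave distal dendrites unfilled, so frame your conclusion around proximal segments. The evidence for cooling rests on few replicates, mainly of cerebellum. You can check it by staining adjacent pieces from one donor warm and cold.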